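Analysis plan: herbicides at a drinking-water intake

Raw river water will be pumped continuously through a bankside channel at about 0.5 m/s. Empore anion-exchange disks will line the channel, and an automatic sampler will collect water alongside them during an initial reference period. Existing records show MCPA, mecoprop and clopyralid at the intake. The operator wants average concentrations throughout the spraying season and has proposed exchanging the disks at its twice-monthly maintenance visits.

Disk survival will govern the design. A pumped channel exposes disks to fast flow just as a river does, and bare ones can start losing integrity after about seven days. Twice-monthly collection could therefore yield disks that can scarcely be processed. Bare disks will serve only for qualitative screening over one to four days, and all quantitative disks will carry 0.2 µm polyethersulfone membranes. Because the lifetime is poorly characterised, we will inspect spares in the channel daily.

**Preparation.** Membranes will be soaked overnight in methanol and rinsed. Disks will receive acetone, methanol, water, 1 M sodium hydroxide and water, in that order, and will remain wet.

**Recovery.** Spiked, dried disks will be eluted with 10 mL of 9:1 ethyl acetate/acetic acid, with all acetic acid evaporated before methylation. Clopyralid may recover poorly, probably through strong binding, and will be flagged if so.

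**Calibration.** Since river concentrations fluctuate, we will first recirculate spiked river water past covered disks, withdrawing replicates over 16 days. Water will be renewed before about 10% of its volume is cleared and analysed on both sides of each renewal. Fitting accumulated mass to M(t) = M∞(1 − exp(−kt)) will give each compound's half-time, ln(2)/k. Its sampling rate, Rs, will be the regression slope up to that time divided by the mean water concentration.

**Exchange interval.** The shortest half-time will set the schedule, and it may be only six days despite the membrane. We will lengthen the interval only where including later points leaves the slope almost unchanged. Extra visits will be booked as needed, since exposure beyond linear uptake understates a steady concentration.

**Reporting.** Time-weighted concentrations will be calculated as M/(Rs × t), with t in days and Rs in litres per day, and compared with the reference water samples. Every result will include replicate agreement and disk condition at retrieval.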